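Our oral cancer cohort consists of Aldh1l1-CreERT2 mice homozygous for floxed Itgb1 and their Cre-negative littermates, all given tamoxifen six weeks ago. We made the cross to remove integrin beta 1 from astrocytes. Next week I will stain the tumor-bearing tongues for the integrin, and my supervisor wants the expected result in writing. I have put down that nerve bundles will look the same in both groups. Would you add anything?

I would change the prediction to lower integrin beta 1 in Cre-positive nerves. Schwann cells make this integrin, those in tumor-bearing tongue express Aldh1l1, and your driver can reduce a floxed membrane protein in tongue nerves. Leave the magnitude open, because the evidence is narrow and recombination efficiency there is unknown.

Begin by staining spare sections for Aldh1l1 and S100 to confirm overlap in your model. Add a Cre reporter with SOX10 staining when you can, as this tests the transgene itself.

For the main comparison, draw nerve outlines with the integrin channel hidden and measure only their S100-positive area. This matters because vessels, axons and tumor cells should keep their integrin and could obscure a glial loss. Subtract background, calculate one average for each animal, and compare with the littermates. A partial decline would fit successful deletion.

Should the groups match, verify induction in brain and assay nerve DNA for the recombined allele before declaring Schwann cells untouched. Keep peripheral glia among the possible explanations for any tumor phenotype.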